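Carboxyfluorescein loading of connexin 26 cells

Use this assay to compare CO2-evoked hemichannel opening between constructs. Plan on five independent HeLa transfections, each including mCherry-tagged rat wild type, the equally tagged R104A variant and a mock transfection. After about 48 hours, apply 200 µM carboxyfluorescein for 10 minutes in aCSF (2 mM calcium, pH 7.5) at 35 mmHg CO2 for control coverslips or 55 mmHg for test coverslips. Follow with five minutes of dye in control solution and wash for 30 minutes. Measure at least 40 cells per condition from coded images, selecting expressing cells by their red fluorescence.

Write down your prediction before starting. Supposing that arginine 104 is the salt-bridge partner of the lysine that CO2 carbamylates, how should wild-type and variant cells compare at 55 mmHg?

Carboxyfluorescein enters through open hemichannels and is trapped when they close. In 2 mM calcium they stay mostly shut at 35 mmHg, and opening at 55 mmHg would depend on the carbamylated lysine bridging to arginine 104. Alanine cannot form that bridge.

Wild-type cells should therefore be clearly brighter at 55 mmHg, while R104A cells should stay near their 35 mmHg level and the mock background. Compare them using the five transfections as replicates.

A variant that failed to form working channels would also stay dim, even with red fluorescence. That leaves the prediction unchanged, but before attributing the result specifically to CO2 sensing, confirm that R104A loads in calcium-free solution, which opens hemichannels independently.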